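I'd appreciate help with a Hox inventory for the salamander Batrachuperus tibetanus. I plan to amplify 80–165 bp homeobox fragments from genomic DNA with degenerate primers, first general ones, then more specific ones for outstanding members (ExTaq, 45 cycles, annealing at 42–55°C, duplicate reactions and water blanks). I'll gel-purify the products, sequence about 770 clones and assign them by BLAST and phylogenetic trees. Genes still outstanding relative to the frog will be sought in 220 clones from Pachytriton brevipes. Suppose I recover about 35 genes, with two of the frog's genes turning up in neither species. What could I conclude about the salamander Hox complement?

A recovered, well-assigned fragment shows that a gene sequence is present, but a missing fragment is much weaker evidence. Degenerate primers amplify family members unequally, and 45 cycles allow modest differences to become large ones. With 770 clones, even sampling would give roughly 20 per gene, but a gene amplified a hundredfold less efficiently would usually be missed. Targeted primers help, although they still rely on sequence guessed from other animals. Pachytriton is not an independent check, since both salamanders could share the same primer mismatch, and duplicates and water blanks cannot reveal it. Missing just two genes this way is entirely plausible.

Assignment adds some uncertainty. Homeobox fragments of 80–165 bp can be nearly identical between paralogues, so an apparently missing gene could be filed under a relative.

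The supportable conclusion is that about 35 Hox genes are represented, indicating a broadly frog-like complement. This is a minimum, with any genes found only in Pachytriton credited to that species, and the fragments do not establish that the genes are functional. The other two should be reported as not detected, rather than lost. Demonstrating loss would require continuous sequence across their expected positions in the clusters, showing deletion or a disabled remnant.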